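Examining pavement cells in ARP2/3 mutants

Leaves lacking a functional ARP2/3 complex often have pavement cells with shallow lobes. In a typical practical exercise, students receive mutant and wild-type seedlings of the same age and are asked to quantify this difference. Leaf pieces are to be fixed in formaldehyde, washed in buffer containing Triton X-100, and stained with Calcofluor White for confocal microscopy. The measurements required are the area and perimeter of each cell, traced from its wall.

Before accepting any fixation procedure, ask whether the molecule that supplies the signal will survive it. ARP2/3 itself may not. Although it withstands 1% Triton in microsomes, it can be extracted from aldehyde-fixed leaf cells, and its immunolocalization therefore uses the crosslinker MBS before and during fixation.

In this exercise the signal comes from the wall. Calcofluor White binds cellulose and related glucans, and Triton does not dissolve that framework. Whether ARP2/3 remains in the cytoplasm has no bearing on the outline, so conventional preparation is appropriate. The dye is also small enough to stain without freeze-shattering.

1. Cut small pieces from the same region of equivalent leaves, because lobing changes with position and age.
2. Submerge them for one hour at room temperature in PBS containing 2% fresh formaldehyde, working in a fume hood. Apply a brief vacuum if they float.
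3. Wash twice for 10 minutes in PBS with 0.1% Triton to remove fixative and wet the surface.
4. Stain in 0.1% Calcofluor White for about 30 minutes in the dark. The cuticle slows entry, so extend the time if only the cut edges label.
5. Rinse in PBS and mount without crushing, keeping the same leaf surface toward the coverslip in every sample.
6. Excite at 405 nm and collect a shallow stack through the epidermis, using one pixel size throughout.
7. Trace complete pavement cells, omitting guard cells and torn regions, and record area A and perimeter P.
8. Calculate circularity as 4πA/P², average it for each plant, and compare the genotypes with plants as replicates.

A circle scores one, and deeper lobes lower the value. Among cells of similar area and elongation, higher circularity in the mutant can be read in the usual way, as reduced lobing.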